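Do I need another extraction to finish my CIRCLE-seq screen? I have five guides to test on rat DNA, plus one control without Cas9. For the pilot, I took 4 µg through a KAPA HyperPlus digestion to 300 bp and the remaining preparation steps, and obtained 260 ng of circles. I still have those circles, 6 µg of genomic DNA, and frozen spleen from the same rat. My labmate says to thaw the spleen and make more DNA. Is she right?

Yes, she is. A shortage of circles deserves a second look when the DNA was sonicated, because changing to enzymatic fragmentation can sometimes raise recovery enough to make more tissue unnecessary. Your HyperPlus digestion is already enzymatic, so there is no sonication loss to win back. Your recovery is also healthy, at 260 ng divided by 4,000 ng, or 6.5%.

Ordinary scaling therefore applies. Six cleavage reactions at 250 ng each take 1,500 ng of circles. Subtracting the pilot material leaves 1,240 ng to make, and dividing by 0.065 gives about 19 µg of input. You have 6 µg, so you are roughly 13 µg short. Extracting another 20 µg would leave some room for variation between preparations.

Elute the new DNA without EDTA, which inhibits the fragmentation enzymes, and check on a small aliquot that your digestion time still gives 300 bp. Then run parallel preparations at the scale that worked, and measure the pooled circles before dividing them among the guides and control.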